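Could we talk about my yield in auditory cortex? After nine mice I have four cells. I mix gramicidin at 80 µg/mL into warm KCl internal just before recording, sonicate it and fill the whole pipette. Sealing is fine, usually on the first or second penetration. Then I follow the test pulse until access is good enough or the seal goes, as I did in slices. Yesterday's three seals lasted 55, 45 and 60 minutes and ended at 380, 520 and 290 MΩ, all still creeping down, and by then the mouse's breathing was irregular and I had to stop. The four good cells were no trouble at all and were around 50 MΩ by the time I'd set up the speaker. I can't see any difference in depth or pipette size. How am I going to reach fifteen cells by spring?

Your best gain is probably to give up on slow cells much sooner. With warm, fresh gramicidin at 80 µg/mL, usable cortical patches in vivo generally open within about 10 minutes, and slower ones seldom get there. Your four successes perforated quickly, while yesterday's three failures used 160 minutes of anaesthesia. Since you seal easily, that time could have bought seven or eight attempts.

Set up the speaker beforehand, start a timer at the seal and log access every 30–60 seconds. If it is still above 100 MΩ at 10 minutes, take a fresh pipette, even if it is creeping down. The cutoff is a rule of thumb, so check that it would have kept all four good cells. If successes cluster near the deadline, follow a few slow patches for longer, and extend it only if they become usable.

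Fast access alone doesn't mean rupture, but do confirm that those four were perforated. With KCl inside, a sudden step in resistance or a GABA reversal near 0 mV would give rupture away.

Gramicidin loses activity in solution, so remake the mix every hour or two, or sooner if most patches miss the cutoff. Leave it unfiltered, and see whether your successes came from early pipettes. If three mice pass without improvement, make new stock and try slightly wider tips. End sessions before breathing deteriorates, and review anaesthetic depth, warmth and fluids with your vet.

Eleven more cells would take about 25 mice at your present rate, or eleven if faster turnover gets you one each. Book for about fifteen and reassess after four.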